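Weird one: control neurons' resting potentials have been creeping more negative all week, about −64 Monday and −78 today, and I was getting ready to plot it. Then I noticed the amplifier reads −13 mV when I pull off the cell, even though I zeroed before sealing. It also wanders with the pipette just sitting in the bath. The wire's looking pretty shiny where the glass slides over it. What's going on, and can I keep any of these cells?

Your pipette wire has almost certainly lost its chloride coating where the glass scrapes it, and bare silver drifts. The offset accounts for nearly the whole trend: −78 minus −13 is −65, about where you were on Monday.

To fix it:

- Clean the wire and put it in bleach for 15 to 30 minutes, until evenly dark, then rinse well.
- Fire-polish the back ends of your capillaries so they stop scraping.
- Zero an open pipette in the bath and watch for 10 minutes. It should stay within 1 to 2 mV. If it doesn't, rechloride or replace the bath ground and check the holder for moisture or salt. Drift that persists with a model cell points to the headstage or amplifier.

You can keep some of the data:

- Cells with a recorded final offset within about 3 mV are fine.
- With larger offsets, subtraction is only approximate because you don't know when the drift happened. I'd exclude their resting potentials and thresholds, and likewise where no offset was noted.
- Input resistance, capacitance and spike width and height are generally usable, unless you held cells at a set voltage, which would have been wrong by the offset.

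Don't plot the trend as biology, and check this week's treated cells too. From now on, log the offset after every cell.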